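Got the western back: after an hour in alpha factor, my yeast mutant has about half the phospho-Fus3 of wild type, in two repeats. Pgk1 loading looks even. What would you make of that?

It's probably a real reduction, but Pgk1 can't tell you whether there is less Fus3 or less phosphorylation of it. FUS3 is itself pheromone induced, so after an hour weaker signalling can lower both.

I'd blot for total Fus3 alongside phospho-Fus3 at 0, 5, 15, 30 and 60 minutes, using three independent cultures and unsaturated exposures. A low phospho-to-total ratio early suggests weaker activation, while a normal ratio with less protein points to expression or stability. A normal peak that fades sooner suggests faster shutoff or, in BAR1 strains, pheromone degradation, so match cell densities.

If you use anti-phospho-p44/42, check the Kss1 band on your existing blots, as a drop in both suggests an upstream defect. Shmoo counts at two hours will help show whether the difference matters.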